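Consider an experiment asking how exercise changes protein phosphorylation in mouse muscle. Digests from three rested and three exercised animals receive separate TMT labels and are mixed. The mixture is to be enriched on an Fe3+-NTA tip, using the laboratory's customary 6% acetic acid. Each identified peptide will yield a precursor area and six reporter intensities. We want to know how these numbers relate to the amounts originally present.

A reporter's intensity is proportional to r × a, where a is the channel's starting amount and r is the peptide's recovery. Pooled channels share r, so ratios cancel it and conceal losses.

Yet TMT can lower r on Fe3+-NTA and TiO2 under ordinary loading conditions. Load this Fe3+-NTA tip in 0.5% acetic acid, around pH 3, since 6% can be too stringent.

Precursor areas do scale with r. Therefore, add equal amounts of TMT-labeled phosphopeptide standards to one aliquot before enrichment and another afterward. Then r = area(before)/area(after). Measure it, because the buffer's benefit is unconfirmed for muscle.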